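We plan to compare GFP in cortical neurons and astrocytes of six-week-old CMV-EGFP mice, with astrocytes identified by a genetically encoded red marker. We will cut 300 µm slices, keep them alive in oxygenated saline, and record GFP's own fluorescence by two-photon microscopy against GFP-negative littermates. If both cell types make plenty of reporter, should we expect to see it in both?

Yes. Your question resembles a known trap, in which a cell type is judged negative from one weak signal. Targets can seem scarce when the site that a probe needs is covered. In aldehyde-fixed brain, anti-GFP can stain neurons brightly and expressing astrocytes poorly, probably because fixation masks the site. People working with those sections need to compare heated and unheated neighbours before concluding that expression is neuronal.

That problem requires fixed tissue and an antibody that has to bind. Your slices are alive, and the light comes from GFP itself, so there are no fixative crosslinks and no recognition step to obstruct.

Go ahead with ordinary live imaging. Compare cell bodies at similar depths and the same settings, take background from the littermates, and expect abundant GFP to show in both populations.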